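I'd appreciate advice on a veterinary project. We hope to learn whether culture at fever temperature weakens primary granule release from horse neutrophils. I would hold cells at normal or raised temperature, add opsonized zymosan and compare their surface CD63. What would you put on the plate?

Include zymosan-free wells at both temperatures, and sample every well for secreted myeloperoxidase before staining. Certain signaling defects lower resting CD63 in cultured mouse neutrophils without shrinking its fold rise. Extending that to warmed horse cells is guesswork, but endpoint staining alone would reveal neither a shifted start nor a disagreement with cargo.

Over three independent preparations, calculate each readout's rise above its own temperature's baseline, then the percentage lost with heating. If those losses match, rely on CD63. If they clearly differ, add elastase and draw your conclusion from the enzymes.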